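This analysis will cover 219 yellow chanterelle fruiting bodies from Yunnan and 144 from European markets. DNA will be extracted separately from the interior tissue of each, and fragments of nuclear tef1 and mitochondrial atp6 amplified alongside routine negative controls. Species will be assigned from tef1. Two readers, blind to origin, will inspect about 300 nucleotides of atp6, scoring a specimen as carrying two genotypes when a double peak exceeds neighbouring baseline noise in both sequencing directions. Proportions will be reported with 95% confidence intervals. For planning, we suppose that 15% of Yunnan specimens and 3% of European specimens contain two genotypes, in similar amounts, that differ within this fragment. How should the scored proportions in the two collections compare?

Two genotypes present in similar amounts will give overlapping peaks of comparable height wherever they differ. These will stand well above baseline in both directions, so nearly every such specimen should be scored, and blinding will keep the readers' thresholds the same for both collections.

DNA carried over from another mushroom could also give a double peak, but it would have to differ within this fragment and supply roughly a tenth or more of the template to be visible. Each extract comes from interior tissue rich in its own mitochondrial DNA, which will swamp traces from a blade or a neighbour in a market basket. Reagent or amplicon contamination heavy enough to compete should show in the negative controls, where it has no competing template. Carryover is therefore not expected to shift either proportion appreciably, and double peaks will be read as two genotypes within the specimen.

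Under the planning assumptions, we expect about 33 of the 219 Yunnan specimens and about 4 of the 144 European specimens to score positive. The corresponding 95% confidence intervals are roughly 11–20% and 1–7%. The difference is about 12 percentage points, with an interval of roughly 6–18, so these sample sizes should resolve it comfortably despite sampling variation.

The scored proportions should track the true ones, at about 15% in Yunnan and 3% in Europe, making two-genotype specimens roughly five times as frequent in the Yunnan collection.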